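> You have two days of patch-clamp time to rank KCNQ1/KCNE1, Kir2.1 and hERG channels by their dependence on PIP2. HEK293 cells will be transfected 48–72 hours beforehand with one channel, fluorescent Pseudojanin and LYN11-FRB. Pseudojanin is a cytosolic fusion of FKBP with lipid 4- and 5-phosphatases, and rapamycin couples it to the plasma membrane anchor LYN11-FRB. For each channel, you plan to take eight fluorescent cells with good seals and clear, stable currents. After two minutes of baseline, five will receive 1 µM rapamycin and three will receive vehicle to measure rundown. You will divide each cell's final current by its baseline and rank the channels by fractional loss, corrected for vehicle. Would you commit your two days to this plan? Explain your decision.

Your ranking works if each channel faces about the same fall in PIP2, so the question is whether the three groups of cells differ in anything besides the channel.

Rundown will differ, but you measure it. Current size will differ, but normalizing handles that. Anchor expression will vary, although on its own that should mostly add scatter, and five cells could still resolve large differences.

The requirement for clear, stable currents is more troubling. Pseudojanin is an active enzyme before rapamycin arrives, since recruitment only concentrates it at the membrane. Over two or three days, a strongly expressing cell may lose some PIP2 through chance encounters between enzyme and membrane, although labs differ on whether they see such early depletion. A channel that binds PIP2 tightly, as Kir2.1 is known to, could still give good currents in that cell. A more sensitive channel could already be nearly silent, and you would discard the cell as a poor transfection.

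For the most sensitive channel, you would then keep cells with the least phosphatase, where rapamycin does least, while testing the tolerant channel in cells with plenty. That could compress or even reverse the ranking. Vehicle cells pass through the same selection, and dividing by baseline hides whatever was lost beforehand. I cannot tell how large this effect is in your cells, but it is a credible risk, and your recordings would look fine despite it.

Exposing it requires baseline currents from cells without the enzyme activity. Phosphatase-dead Pseudojanin provides those, and giving these cells rapamycin also covers rundown and any direct drug effect on the channels, without extra recordings.

I would therefore not commit the two days as written. Choose cells within one fixed Pseudojanin fluorescence window before patching, and record baseline current density from every good seal, including silent cells. Replace the vehicle group with equally bright cells expressing the dead enzyme and receiving rapamycin. Rank by fractional loss if active and dead baselines are broadly comparable, but if one channel is already strongly suppressed, report that as evidence of sensitivity and do not trust its ratio.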